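On 1 μm Dynabeads MyOne Streptavidin C1 saturated with biotinylated linker and then hybridized with docking strands, DNA-PAINT counts about a thousand times fewer sites than the nominal capacity. DNA-PAINT detects fluorescent "imager" strands as they briefly bind docking strands, so a model based on capacity would greatly overpredict these events.

Extra linker, sonication and fresh beads do not close the gap. Crowding may keep docking strands from linkers or imagers from docking strands, or coupling may be poor for other reasons.

Counts roughly match surface-chemistry estimates on carboxyl beads loaded by clicking preformed duplexes onto a PLL-g-PEG polymer coating. Estimating gives the right scale there, though counts vary between beads and rise with DNA concentration. Whether the shortfall affects other streptavidin or neutravidin beads, or preformed duplexes on streptavidin, isn't established. Check those with this workable recipe.

1. Image one batch and a noncomplementary control using inclined (HILO) illumination and an astigmatic lens to cover whole beads. Start with 500 pM imager and 100 ms frames for 30 minutes, lowering the concentration if spots overlap.
2. Isolate each bead's localizations with DBSCAN clustering. Exclude misshapen clusters, and report the fraction of beads indistinguishable from background.
3. Merge localizations in consecutive frames into events, splitting groups farther apart than the mean lateral uncertainty. Subtract the control background to get E events per bead.
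4. Roughly estimate the site number as N ≈ E/(k_on × c × t), where c is imager concentration and t is duration. With the on-rate from DNA origami, k_on = 10⁶ M⁻¹ s⁻¹, the starting settings give E/0.9.

For final counts, simulate binding for different N using that on-rate and your imager's off-rate (for example, 1 s⁻¹), then find the N that reproduces each bead's E. Unlike raw counting, this gives consistent results across imager concentrations on the C1 beads. It also holds steady when the movie is halved. Try it before qPAINT, which counts sites from the gaps between events and suits targets without simultaneous events.

Absolute accuracy isn't established, because slower binding or missed events would lower the count while preserving that consistency. Report "origami-equivalent accessible sites" and keep the same on-rate in downstream models.

If N is close to nominal capacity, keep the usual estimate. If it is far lower, model with your measured count and assay docking strands in bulk, which is the right way to measure total loading. If loading is low, work on the coupling, trying preformed duplexes first. If loading is high, the gap lies in access, kinetics or detection, so try linker below saturation or a longer spacer and count again.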